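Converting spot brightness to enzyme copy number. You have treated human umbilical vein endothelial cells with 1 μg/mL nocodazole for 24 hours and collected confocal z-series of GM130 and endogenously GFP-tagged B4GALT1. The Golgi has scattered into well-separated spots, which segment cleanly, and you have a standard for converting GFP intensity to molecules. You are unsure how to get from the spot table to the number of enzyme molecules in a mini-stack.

Give every spot a stack count from its length before you average anything. Use n = max(1, round(L/l)), where L is the long axis and l is the single-stack length. Start with l = 0.6 μm, or preferably measure it by electron microscopy.

Nocodazole can leave about half the spots as paired stacks, which pass loose size filters and may survive watershed splitting. The mean per spot is then about 1.5 times the amount per mini-stack.

Take lengths from deconvolved GM130 images, keeping touching pairs together. Convert background-subtracted GFP intensities to molecules. For each cell, report Σ molecules / Σ n over the same spots, along with the dimer fraction.

If a short spot is doubly bright, suspect a pair seen end-on. If n often exceeds two, look for crowding or incomplete dispersal. If dimers are not about twice as bright as monomers, revisit the classification and report the classes separately.

Findings on pairing differ between laboratories, so confirm it in some of your cells by super-resolution or electron microscopy.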